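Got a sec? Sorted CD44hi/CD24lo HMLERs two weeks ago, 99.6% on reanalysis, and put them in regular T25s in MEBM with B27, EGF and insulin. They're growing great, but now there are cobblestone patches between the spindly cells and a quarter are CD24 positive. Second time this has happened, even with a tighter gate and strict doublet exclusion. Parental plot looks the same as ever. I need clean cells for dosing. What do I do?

Your cells are most likely differentiating, since B27 mammosphere medium lets attached CD44hi HMLERs produce epithelial cells. Outgrowth of epithelial contaminants is possible, but less likely given the tighter gate.

- Re-sort into regular T25s in DMEM:F12 (1:1) with 10% FCS, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This can hold the phenotype for about a month. Stability varies between labs, so keep a B27 flask alongside and stain both weekly.
- Check CD44/CD24 at dosing and in vehicle wells at the endpoint.
- If both drift, try your B27 medium plus 20 ng/mL bFGF in ultra-low attachment flasks at 10,000 to 20,000 cells/mL, dissociating spheres and checking purity weekly. Or bank plenty of parental cells, sort freshly and dose within a few days.

To salvage the current flasks, trypsinise briefly and collect the spindly cells, which lift before the cobblestones, then re-sort those.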